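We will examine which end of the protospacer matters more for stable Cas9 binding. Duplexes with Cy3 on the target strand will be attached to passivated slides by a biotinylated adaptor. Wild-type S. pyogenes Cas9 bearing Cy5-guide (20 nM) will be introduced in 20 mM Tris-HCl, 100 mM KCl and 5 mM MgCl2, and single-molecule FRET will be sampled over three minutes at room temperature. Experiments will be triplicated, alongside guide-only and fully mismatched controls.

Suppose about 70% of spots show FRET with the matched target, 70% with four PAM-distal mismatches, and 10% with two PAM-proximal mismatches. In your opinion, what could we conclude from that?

With wild-type Cas9 and magnesium, much of your matched target could be cut within three minutes, so I would first ask whether cutting releases either dye. To distort the comparison, release would have to occur within your observation window. Cas9, however, holds both cleavage products very tightly, typically for hours under mild conditions like these, so cut molecules should remain tethered and show FRET. Nor can cleavage plausibly explain the 10%, because PAM-proximal mismatches suppress cutting, while the matched target, which is cut best, retains a high signal.

The other issue is what the two 70% values mean. They probably represent a ceiling set by incomplete labelling, dark Cy5 or inactive complexes. At 20 nM, two targets could both reach that ceiling despite different affinities or lifetimes. That prevents you from calling them equally stable, but it cannot account for the drop to 10%. You should read that residual against your fully mismatched control, since it may be background or brief sampling events.

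The pattern also fits the mechanism. Cas9 starts pairing next to the PAM and proceeds outward, so two early mismatches can abort R-loop formation, whereas four distal ones leave sixteen contiguous base pairs to hold the complex.

I would conclude that the PAM-proximal end matters much more for stable binding with this guide under these conditions. Two mismatches there cut occupancy about sevenfold, while twice as many at the distal end cause no detectable loss. Using active enzyme does not undermine that conclusion, although binding to the distally mismatched target does not show that it is cleaved.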